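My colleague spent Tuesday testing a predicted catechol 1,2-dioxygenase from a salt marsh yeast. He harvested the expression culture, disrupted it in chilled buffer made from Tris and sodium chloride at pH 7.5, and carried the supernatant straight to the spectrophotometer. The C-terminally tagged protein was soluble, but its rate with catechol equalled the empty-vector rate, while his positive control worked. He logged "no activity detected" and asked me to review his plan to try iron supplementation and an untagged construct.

The customary response to a soluble but inactive dioxygenase is to examine its metal and construct, which can mislead when sample handling has suppressed a working enzyme. That risk arises with Roche cOmplete EDTA-free cocktail, EDTA, freezing or aged lysate, although how widely related enzymes share these sensitivities is uncertain. His extract held only buffer and salt and was measured immediately. His entry therefore stands, and I approved the plan without asking for another lysis comparison.

He should express the protein in iron-supplemented medium and test the untagged version separately, so that any recovery has a clear cause. Each fresh extract should be followed at 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. He should keep the positive control and subtract a matching empty-vector rate.

If both attempts fail, other substrates come next. Turnover of hydroxyquinol alone would not prove a wrong annotation, since some catechol dioxygenases accept it too. It would be persuasive only alongside a continued failure to cleave catechol in the same preparation.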